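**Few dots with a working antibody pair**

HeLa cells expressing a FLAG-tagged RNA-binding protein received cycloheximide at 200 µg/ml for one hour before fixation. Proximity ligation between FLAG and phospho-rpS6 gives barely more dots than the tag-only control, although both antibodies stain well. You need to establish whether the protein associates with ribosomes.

Most people would switch to emetine for an irreversible block. Yet both emetine and your present treatment can reduce the signal, since ribosomes held on mRNA may still lose regulatory partners.

Repeat with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, alongside vehicle, and fix promptly. Subtract tag-only counts from both, then divide treated by vehicle. Blot for phosphorylated and total eIF2α to check for initiation arrest. Accept a dot ratio near one with unchanged phosphorylation; otherwise, reduce or omit treatment. Evidence across proteins is thin, so run both checks.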